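An assumption that a fit cannot revise passes its error to the numbers that the fit can revise. For example, a model with discrete generations can reproduce a strongly favoured variant's rise in continuous culture. Its timing is wrong, however, and it compensates by overstating how often the variant appears.

Similarly, some methods for estimating dengue prevalence take blood measurements within cases and non-cases to be alike at all sites. They can read substantially high, probably because prevalence is the only quantity available to account for other local differences.

**Exercise**

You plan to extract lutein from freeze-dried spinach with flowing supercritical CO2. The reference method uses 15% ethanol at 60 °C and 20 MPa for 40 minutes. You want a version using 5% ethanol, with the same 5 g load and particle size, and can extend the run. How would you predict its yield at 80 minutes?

**Solution**

Extrapolation needs a plateau, and borrowing the reference value would impose it, like the generation scheme or the blood profiles. The rate would then absorb any real drop in extractable lutein, making the forecast too high. Unlike the culture, which calls for a different simulator or a calibrated correction, this case may need just one more free parameter and the data to fit it.

A weaker fluid can level off lower, or go on extracting until it nearly matches the stronger one. Evidence across laboratories is mixed, so determine which applies to spinach. Collect timed fractions under both conditions for at least 80 minutes. Calculate F = flow × time / plant mass, and fit cumulative yield per gram to Y = A × (1 − exp(−kF)), with separate A and k for each. Multiply the 40-minute yield ratio by the 5% curve's gain between 40 and 80 minutes. Use about 1.1 only if that curve has already flattened, and otherwise take the gain from its late fractions.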